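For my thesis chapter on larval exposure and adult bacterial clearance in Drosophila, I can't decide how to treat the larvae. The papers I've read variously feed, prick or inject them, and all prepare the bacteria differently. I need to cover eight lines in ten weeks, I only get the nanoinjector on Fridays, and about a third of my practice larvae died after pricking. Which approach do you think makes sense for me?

I'd feed them. It lets you treat all eight lines together on any day, and losing a third to pricking could select for the hardiest larvae. Save the nanoinjector for adult challenges, where dose matters most.

1. Grow Ecc15, a standard choice for larval oral infection, overnight in LB at 29°C. Pellet it and adjust to an OD600 of about 200.
2. Mix it 1:1 with mashed banana and feed early third instars for 30 minutes, then transfer larvae and mixture to ordinary food. Give controls banana with sterile medium, at matched larval density.
3. On Fridays, inject adults aged three to five days. Plate a few immediately to confirm the dose, then 8 to 10 individuals of one sex per line and treatment at your chosen endpoint, usually 6 to 24 hours.
4. Spend two weeks piloting, then run four overlapping weekly blocks containing every line, leaving time for a repeat.

In the pilot, check survival to eclosion and larval Diptericin induction. Also plate unchallenged adults, because bacteria can persist through metamorphosis. A challenge strain with its own antibiotic marker keeps carryover out of your counts.

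Feed heat-killed bacteria if persistent infection would spoil your interpretation, but pilot them alongside live ones, since induction may be weaker and any adult effect might depend on that persistence. Injection is better only if your question specifically concerns systemic exposure, in which case I'd cut to three or four lines.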